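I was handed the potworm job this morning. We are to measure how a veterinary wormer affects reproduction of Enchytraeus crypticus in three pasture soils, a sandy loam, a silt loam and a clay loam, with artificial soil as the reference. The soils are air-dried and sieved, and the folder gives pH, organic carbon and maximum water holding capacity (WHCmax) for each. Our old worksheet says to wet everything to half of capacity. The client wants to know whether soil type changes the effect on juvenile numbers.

What I must settle first is the water. The animals respond to how tightly it is held, the matric potential, and a shared percentage won't make that equal. The customary 40–60% of WHCmax works for artificial soil, but a fine soil can sit near −1,600 hPa even at 60%. I could end up blaming soil chemistry for drought. I want about −40 hPa everywhere, or pF 1.6, where pF is log10 of suction in hPa.

I'll pack three samples per soil as in the vessels and record dry bulk density. After saturating them, I'll measure equilibrium water contents at several points from pF 0 to at least 2.5, using the suction table and pressure plate.

Next comes a least-squares fit of volumetric content against suction h: θ = θr + (θs − θr)/[1 + (αh)^n]^(1 − 1/n). Here θr and θs are residual and saturated contents, and α and n are shape parameters. If aggregates spoil the fit, I'll use a weighted sum of two curves.

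My exact target will be the artificial soil's pF at 55% of WHCmax. Each soil's θ there, times water density over dry bulk density, gives gravimetric content w. The addition is dry mass × (w − existing content), dosing solution included. I expect roughly 65–80% of WHCmax for the pasture soils and will document why.

Stirring wet soil compacts it, so I'll mix in the wormer while the soil is barely moist and finish watering vessel by vessel. Two days later, animal-free spares should be within 10% of the target water content. I'll check their suction too.

This target rests on limited earthworm evidence and isn't a proven optimum, so I'll confirm that potworm controls breed comparably in all four soils. Toxicity may still differ with carbon and pH.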